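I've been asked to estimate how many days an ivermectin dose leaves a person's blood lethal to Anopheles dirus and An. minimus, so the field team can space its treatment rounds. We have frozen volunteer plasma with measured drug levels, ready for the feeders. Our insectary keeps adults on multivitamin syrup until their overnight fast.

Straight plasma could make the killing window look too short for dirus and too long for minimus, so one correction won't serve both. I'll add fresh, compatible red cells to hematocrit 0.45, multiply plasma concentrations by 0.55, and check each species against fresh blood at matched, partly lethal levels.

Prolonged vitamins could shorten the dirus window further by inflating its LC50. I'll stop them 48 hours after emergence and switch to sucrose. That may still help control survival, but the evidence is thin, so I'll include sucrose-only siblings.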